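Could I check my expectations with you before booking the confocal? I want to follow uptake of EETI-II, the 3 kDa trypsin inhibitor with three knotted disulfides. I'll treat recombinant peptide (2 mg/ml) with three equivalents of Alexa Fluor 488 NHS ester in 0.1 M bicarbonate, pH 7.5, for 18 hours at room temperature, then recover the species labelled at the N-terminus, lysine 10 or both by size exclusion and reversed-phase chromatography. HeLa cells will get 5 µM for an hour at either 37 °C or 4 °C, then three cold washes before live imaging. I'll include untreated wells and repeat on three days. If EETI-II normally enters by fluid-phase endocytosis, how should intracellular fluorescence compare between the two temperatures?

Your conjugate differs from native EETI-II by one or two sizeable, negatively charged dyes, so it is fair to ask whether it remains a good stand-in. Three knotted disulfides make unfolding under this mild labelling unlikely, and the attachment sites lie outside the trypsin-binding loop. More importantly, fluid-phase uptake needs no binding surface, so even lost inhibitory activity would leave your prediction intact. The dye would have to create substantial membrane binding or permeability, which is unlikely for hydrophilic Alexa Fluor 488. Your two purification steps should also remove free dye.

Between the wells, temperature changes more than endocytosis. Surface-bound peptide need not cancel, because cold cells leave it outside while warm cells can internalise it, and untreated wells correct only for autofluorescence. However, a fluid-phase cargo should mostly wash away, and confocal sections will distinguish a residual rim from internal puncta. Cold cells may resume endocytosis on the microscope, but by then you have removed the 5 µM supply, leaving very little to take up. The warm cells also hold their label in acidic compartments, but this dye stays bright at those pH values.

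You should therefore see clear intracellular puncta at 37 °C and much less fluorescence at 4 °C, close to untreated background. As a rough estimate, expect a reduction of 80–90% or more after background subtraction. Prechill the cold cells and peptide solution, and image promptly at identical settings. That result would fit fluid-phase uptake, although cold also blocks receptor-mediated endocytosis.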